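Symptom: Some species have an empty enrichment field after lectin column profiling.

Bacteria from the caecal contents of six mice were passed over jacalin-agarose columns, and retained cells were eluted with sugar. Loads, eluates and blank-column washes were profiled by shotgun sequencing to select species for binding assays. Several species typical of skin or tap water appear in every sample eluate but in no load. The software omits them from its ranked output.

Move these species onto an unscored list for pure-culture testing. A column can concentrate previously undetectable cells, including intact contaminants that really bind, so following the ranking alone can miss binders. Do not fill the gaps with pseudocounts, which would dictate the scores. Demote species found at similar levels in blanks. Stain cultures of the others with fluorescent jacalin, accepting only binding that competing melibiose or galactose reduces. The yield from such lists is uncertain. Check the original caecal material by targeted qPCR before claiming that any binder came from the mice.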